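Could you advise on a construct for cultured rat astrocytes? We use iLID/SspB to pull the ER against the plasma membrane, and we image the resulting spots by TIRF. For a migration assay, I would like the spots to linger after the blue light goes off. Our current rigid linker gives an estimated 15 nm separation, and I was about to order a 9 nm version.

Try about 23 nm instead. Although shortening seems to concentrate the partners, longer rigid spacers give contacts that appear faster, become larger, fade more slowly and retain a higher plateau. Compare it with your current construct at equal expression and light. Image recovery without activating iLID, and fit contact area fraction to A(t) = P + (A_peak − P)exp(−k_off·t), with P free. Look for a longer half-time, ln2/k_off, and a plateau further above baseline. Evidence across cell types is thin, so confirm that contacts last through your migration window.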